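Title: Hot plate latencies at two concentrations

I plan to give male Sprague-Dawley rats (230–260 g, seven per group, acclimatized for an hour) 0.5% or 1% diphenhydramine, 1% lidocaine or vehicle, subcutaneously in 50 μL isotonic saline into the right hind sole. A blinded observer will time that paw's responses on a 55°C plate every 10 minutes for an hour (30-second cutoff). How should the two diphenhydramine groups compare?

Besides blocking histamine receptors, diphenhydramine blocks voltage-gated sodium channels and acts as a local anaesthetic. The two injections deliver 0.25 and 0.5 mg, at roughly 17 and 34 mM as the hydrochloride. Both are plausible concentrations for infiltration block, and the higher should stay effective longer as the drug clears.

The needle causes a small injury, the saline briefly distends the sole, and restraint can produce transient stress analgesia. All are shared by every group, including vehicle. To reverse the comparison, they would have to act differently at the two concentrations and rival the effect of nerve block, which is unlikely with 50 μL of saline.

The drug itself can irritate tissue and cause sedation. However, the higher concentration adds only roughly 70 mOsm/L, and any irritation should be largely masked while the fibres are blocked, although some late tenderness is possible. The maximum systemic dose is about 2 mg/kg, so sedation is unlikely to rival the local effect.

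The plate also heats the three untreated paws, which may provoke licking or weight shifting, and repeated exposures can sensitize a numb sole. Scoring the injected paw specifically keeps the other paws from setting the endpoint, while the cutoff limits exposure. These effects may add scatter or shorten late readings, but should not reverse the order.

Both diphenhydramine groups should therefore show longer latencies than vehicle, with 1% giving a stronger and longer-lasting effect than 0.5%. The effect should be greatest at the earliest readings and decline over the hour. If both groups initially reach the 30-second cutoff, the difference will appear mainly as later recovery and a larger area under the latency curve at 1%.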